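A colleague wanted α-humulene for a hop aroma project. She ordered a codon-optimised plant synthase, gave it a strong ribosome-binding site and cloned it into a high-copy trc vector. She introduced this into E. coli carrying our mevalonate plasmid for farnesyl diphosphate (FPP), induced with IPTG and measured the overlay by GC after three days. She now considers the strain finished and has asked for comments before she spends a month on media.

The assay is reasonable, but nothing here shows that the cells contain enough synthase. Good codons, efficient initiation and many gene copies can still fall short with trc. Leftover FPP then restrains mevalonate kinase, and a month of media work could leave that bottleneck intact.

I recommend one cloning job first. She should move the synthase, with no other genes, behind T7 on a ColE1-type vector. Both old and new constructs should go separately into a DE3 lysogen of her strain, each with the same moderately expressed lacUV5 pathway on p15A. Reusing her earlier readings as the control would confound promoter with host. She should then follow both strains over 24, 48 and 72 hours at a few inducer levels.

Her expectations should be modest. Tripling is plausible for some bacterial synthases, whereas a plant enzyme may add only about a fifth, although too few have been examined to make origin a rule. If humulene and soluble enzyme rise while FPP drops, synthase was limiting. She can then refine the medium around the better strain.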